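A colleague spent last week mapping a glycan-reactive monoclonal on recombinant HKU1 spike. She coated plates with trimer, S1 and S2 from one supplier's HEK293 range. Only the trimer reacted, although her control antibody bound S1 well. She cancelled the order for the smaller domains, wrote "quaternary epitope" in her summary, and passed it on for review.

The conclusion is premature, and the order should be reinstated. Neither a matched host nor a working control excludes strong binding to a domain within a negative S1. This is sparsely documented but cheap to check by plating each domain next to the trimer.

Should one react, she needs a separate knockout of every N-glycan site in it, without skipping complex-type sites. Mutations that shrink the area under the titration curve must then be retested in the trimer, individually and together, because sugars needed on a fragment may be unnecessary there.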